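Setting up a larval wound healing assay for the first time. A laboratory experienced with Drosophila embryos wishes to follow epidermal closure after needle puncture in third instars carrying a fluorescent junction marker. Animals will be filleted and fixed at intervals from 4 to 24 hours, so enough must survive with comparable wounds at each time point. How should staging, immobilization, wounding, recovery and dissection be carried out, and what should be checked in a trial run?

Use early third instars, briefly chilled and punctured under mineral oil at one fixed site. Larvae are pressurized and can expel gut and fat body through the wound, which is the main loss to avoid. This happens readily in PBS, and oil helps keep them in.

1. Stage from a 4 h egg lay in uncrowded food at 25°C. Wound at about 72 to 78 h after laying, once they have molted, so the last samples precede wandering.
2. Rinse, blot and chill batches of five to ten for two or three minutes in 50 µl of oil on stacked parafilm over ice. Brief etherization in a hood beforehand is an alternative if they move too much.
3. With oil covering the site, puncture dorsolaterally in the middle of A3 or A4 with a 0.1 mm minutien pin, inserting only the tip and avoiding the heart and tracheal trunks. Discard animals with protruding tissue.
4. Keep them in the oil on ice for ten minutes, then return them to soft food at 25°C. Wound about 20 per time point to get ten good fillets at 4, 8, 12 and 24 h, and include mock handled controls given the same oil and chilling.
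5. Pin head and tail on Sylgard in cold PBS, ventral side up. Cut along the ventral midline, pin the corners and remove the organs without touching the wound. Leave the muscles, since stripping them tears the epidermis.
6. Fix pinned in 4% formaldehyde for 20 to 30 minutes, wash, add DAPI and mount with the cuticle toward the coverslip.

Practise filleting on unwounded larvae first. Yield under oil at this site is uncertain, so in the trial, count extrusions after the cold hold. Look for at least 80% survival at 24 h, small uniform scabs within an hour and no pupariation. Fix some immediately to measure starting wound size, and add a 2 h sample because much of the closure happens early. If survival is poor, check for incomplete oil cover, deep punctures or a blunt pin.

Also check that the marker survives fixation and is readable around the dark scab. Anti-GFP or anti-Fasciclin III staining rescues weak outlines. If the scab hides the wound edge, switch to pinch wounds, which leave a larger gap without a scab.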